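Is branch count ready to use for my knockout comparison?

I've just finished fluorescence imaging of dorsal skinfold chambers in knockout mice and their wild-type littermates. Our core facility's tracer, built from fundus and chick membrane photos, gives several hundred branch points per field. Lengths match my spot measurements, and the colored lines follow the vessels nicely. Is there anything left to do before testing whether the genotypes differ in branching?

Those branch points are generated wherever traced lines meet, and your tracer may draw a whole tangle inside one thick vessel or tag one fork several times. That can multiply counts by about ten while leaving lengths and overlays believable.

Start with the fattest vessels in each genotype. Count their forks on the raw images, then zoom into the tracing. Connections within a lumen and repeat tags are errors. If they are common or differ by genotype, count by hand or retrain. Evidence is scant, so measure your own excess instead of assuming tenfold.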